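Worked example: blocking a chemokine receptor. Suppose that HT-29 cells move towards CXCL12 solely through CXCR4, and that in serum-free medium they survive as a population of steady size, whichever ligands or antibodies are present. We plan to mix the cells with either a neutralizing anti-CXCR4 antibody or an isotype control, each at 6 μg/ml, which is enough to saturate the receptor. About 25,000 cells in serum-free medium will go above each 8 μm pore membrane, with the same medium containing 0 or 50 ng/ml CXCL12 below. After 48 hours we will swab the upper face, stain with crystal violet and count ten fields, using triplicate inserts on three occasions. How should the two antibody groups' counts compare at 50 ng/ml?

Your count reflects both how many cells are available and what fraction cross, so over 48 hours it is worth asking whether the antibody could lower it by slowing division. That would require the two populations to diverge substantially, by about twofold to mimic a halving of migration. You have specified that the population stays steady in serum-free medium whichever ligand or antibody is present, so there is no growth difference to produce that effect.

The other consideration is that the CXCL12 gradient will flatten as the chemokine diffuses through the membrane, while some antibody will diffuse downwards. A fading gradient could reduce the size of the response, but cells that crossed earlier still get counted, and both groups start with the same gradient. The antibody begins at a saturating concentration, roughly 40 nM, is already bound when the gradient is steepest, and diffuses more slowly than the chemokine. Late dilution might allow a little escape, but it is unlikely to erase the difference.

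At 50 ng/ml CXCL12, you should therefore see clearly fewer cells on the underside with anti-CXCR4 than with the isotype control. The isotype count should rise above its 0 ng/ml baseline, while the anti-CXCR4 count should stay at or near its own baseline. It need not reach zero, because random movement through the pores does not require CXCR4. Under your assumptions, you can read the difference as blockade of CXCR4-dependent migration.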